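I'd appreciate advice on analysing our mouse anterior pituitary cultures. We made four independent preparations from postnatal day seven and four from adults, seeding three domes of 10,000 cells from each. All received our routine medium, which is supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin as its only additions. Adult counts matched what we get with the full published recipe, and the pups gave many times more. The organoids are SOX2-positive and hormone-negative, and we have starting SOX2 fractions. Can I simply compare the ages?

You can, and a straightforward two-group analysis will do. Age comparisons go wrong when neonatal cells are grown in the factor-rich adult recipe, whose extra supplements curb their outgrowth and shrink the apparent gap. Your medium contains just the four additions that neonatal formation needs, and your adults perform normally in it. There is no reason to reformulate or repeat the cultures.

Average the three domes from each preparation, leaving four observations per age. Show those points individually as organoids per cell seeded. Provided none is zero, run Welch's t-test on their logarithms, then back-transform the difference and its confidence interval to obtain a fold change.

Next, divide each mean count by 10,000 times that preparation's SOX2-positive fraction and repeat the comparison. The first analysis describes the whole suspension, while the second shows how much advantage remains after allowing for the greater abundance of stem cells in pups.

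State the medium and counting day alongside both estimates, since they describe primary formation under those conditions.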